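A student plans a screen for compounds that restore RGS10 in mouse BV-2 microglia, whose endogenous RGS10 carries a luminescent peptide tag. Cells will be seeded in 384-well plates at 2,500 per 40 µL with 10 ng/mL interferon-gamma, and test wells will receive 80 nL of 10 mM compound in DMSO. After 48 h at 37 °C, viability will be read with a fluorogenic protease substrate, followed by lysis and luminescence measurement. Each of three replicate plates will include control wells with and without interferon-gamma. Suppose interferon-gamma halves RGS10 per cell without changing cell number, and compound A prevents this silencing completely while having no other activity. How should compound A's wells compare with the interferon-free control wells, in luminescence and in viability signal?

Adding 80 nL of 10 mM stock to 40 µL gives about 20 µM compound and 0.2% DMSO. Luminescence reports the total tagged RGS10 in the well, so it depends on both the amount per cell and the number of cells, while the protease signal tracks live cells. Under your assumptions, neither interferon-gamma nor compound A changes cell number, so differences in luminescence should reflect RGS10 per cell.

The solvent deserves a thought, because the test wells receive DMSO and the controls, as described, may not. To obscure a twofold rescue, it would have to change growth, RGS10 expression or light output by tens of percent. At 0.2%, DMSO is generally well tolerated by cell lines like BV-2, and it is diluted further by the detection reagents, so I would expect a small effect at most. Giving both sets of controls 80 nL of DMSO is an easy way to match them, but it doesn't change the prediction.

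BV-2 cells also grow quickly, and the wells could be fairly dense by 48 hours. Crowding would matter if it affected the conditions differently or pushed a readout out of its linear range. From 2,500 cells, two or three doublings give roughly 10,000–20,000 cells, and that density would be shared by all the wells. It would not separate compound A from the interferon-free controls.

Compound A's wells should therefore match the interferon-free controls in both luminescence and viability signal, within assay noise. Their background-corrected luminescence should be about twice that of the interferon-only wells, with the same viability signal in all three conditions. That corresponds to about 100% rescue, with no reason to expect an overshoot.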